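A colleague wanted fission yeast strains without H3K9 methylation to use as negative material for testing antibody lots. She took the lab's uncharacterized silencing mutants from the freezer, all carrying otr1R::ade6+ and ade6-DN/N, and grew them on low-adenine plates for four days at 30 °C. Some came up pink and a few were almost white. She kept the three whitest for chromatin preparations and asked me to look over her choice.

The color that marks complete heterochromatin loss depends on the allele at the endogenous ade6 locus. A clr4∆ strain has no H3K9 methylation and looks almost white with ade6-m210, yet it is distinctly pink with ade6-DN/N. She has therefore probably put her best candidates back in the freezer.

Her whites could be chaperone mutants, which keep subtelomeric heterochromatin and would make misleading antibody controls. They could also have transcription defects, or have silenced a gene needed to make the pigment.

I advised her to replate the collection beside the parent and an ade6-DN/N clr4∆ strain, and to keep the pinks that match clr4∆. She should then run H3K9me2 ChIP with a trusted antibody at dg and tlh, relative to act1. Suitable strains fall to background at both sites, whereas RNAi mutants, which are also pink, keep the mark at tlh and some of it at dg.

The color evidence is qualitative and labs report mixed results, so she should check the shade on her own control plate before discarding anything.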